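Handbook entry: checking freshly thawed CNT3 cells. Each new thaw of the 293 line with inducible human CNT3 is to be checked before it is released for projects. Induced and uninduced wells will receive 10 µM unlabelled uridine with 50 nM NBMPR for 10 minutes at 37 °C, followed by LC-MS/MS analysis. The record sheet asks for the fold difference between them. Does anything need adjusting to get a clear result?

Keep the recipe as it stands. The inhibitor that halves the uridine ratio in this line is 5 µM dipyridamole, which boosts uninduced readings disproportionately. This buffer contains NBMPR.

1. Add the 50 nM NBMPR along with the uridine, because it raises the induced signal and leaves controls low.
2. Incubate and extract both sets of wells alike, so that their readings are comparable.
3. Divide induced by uninduced signal, since this measures contrast with background. Expect a little over twentyfold, and enter the value on the record sheet.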